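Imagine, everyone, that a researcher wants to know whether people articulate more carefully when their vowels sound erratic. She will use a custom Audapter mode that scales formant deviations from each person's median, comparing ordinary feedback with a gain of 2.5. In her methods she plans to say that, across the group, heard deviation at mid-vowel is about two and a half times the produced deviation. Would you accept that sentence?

You should. The trouble with this mode comes when you use it to shrink deviations. Ask for gain 0 and about half the measured mid-vowel deviation remains, so an attenuation study has to get its dose from recordings of heard and produced speech. But look at what she's doing. Her only manipulation is magnification at 2.5, where the delivered scaling matches the setting on average. And her sentence concerns just that, the group average at mid-vowel. She can run the experiment as planned and keep the sentence as written.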